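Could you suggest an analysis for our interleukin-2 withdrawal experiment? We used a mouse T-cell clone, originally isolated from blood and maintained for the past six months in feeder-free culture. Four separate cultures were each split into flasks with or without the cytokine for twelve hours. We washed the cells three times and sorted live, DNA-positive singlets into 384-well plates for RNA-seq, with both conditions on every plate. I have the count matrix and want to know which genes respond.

A standard analysis will serve you well. When leukocytes are sorted from fresh blood, surviving red cells or reticulocytes can share their droplets and put globin RNA into many wells, which calls for a globin covariate. Your clone has spent six months in feeder-free culture, so red cells from the original sample are long gone and no such term is needed.

Begin by plotting total counts, detected genes and mitochondrial fraction for each plate, and remove failed libraries. Inspect the conditions separately before fixing thresholds, because cells deprived of cytokine may contain less RNA while still being intact. Normalise the remaining wells and use principal components to look for plate effects.

Next, sum the raw counts within each flask to obtain eight pseudobulk samples. Fit the design ~ culture + condition in edgeR or DESeq2, which respects the pairing and treats cultures as the replicates. Report fold changes with false discovery rates. Finally, examine cell-cycle scores when interpreting the list, since reduced proliferation is an expected part of the response.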